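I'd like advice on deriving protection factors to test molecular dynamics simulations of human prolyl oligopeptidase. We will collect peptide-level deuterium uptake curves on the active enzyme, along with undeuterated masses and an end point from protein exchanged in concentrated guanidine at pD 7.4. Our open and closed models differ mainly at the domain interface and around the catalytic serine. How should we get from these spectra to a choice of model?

Secure the end points before fitting anything. Your simulations don't include back-exchange, so each peptide needs a corrected fraction, (m − m0)/(mFD − m0), where m, m0 and mFD are its labeled, undeuterated and fully deuterated masses.

Your enzyme loses particular peptides containing proline and alanine in near-neutral 6 M guanidine. The observation is only briefly documented and its extent is unknown, but a single end-point sample could leave you without mFD just where the models disagree.

Prepare that sample twice, with an active-site inhibitor such as KYP-2047 and with solvent only. Score both against the undeuterated run, since the necessary dose and achievable recovery aren't established. You need both because the catalytic serine peptide escapes detection when the enzyme is labeled with a covalent inhibitor bound, and it may do so after unfolding.

Take mFD from the solvent sample wherever available, including the serine peptide, and fill gaps from the inhibited sample. If both lack a peptide, revisit inhibition and preparation and report it uncorrected. Fit protection factors and judge the models using only the corrected curves.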